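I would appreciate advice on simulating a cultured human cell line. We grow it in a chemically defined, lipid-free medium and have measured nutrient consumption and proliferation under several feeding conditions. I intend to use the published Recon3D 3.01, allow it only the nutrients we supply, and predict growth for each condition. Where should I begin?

Your medium lacks lipids, and this release cannot synthesise the Rtotal, Rtotal2 and Rtotal3 groups its membranes require. A default triglyceride source masks this, so closing sinks stops growth.

Close sinks and demands anyway, then add cytosolic stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, treating the proportions as assumed. Add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Verify that every donor is producible, remembering that humans cannot make linoleate. Before comparing conditions, confirm growth on your medium and no ATP or carbon production without uptake.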